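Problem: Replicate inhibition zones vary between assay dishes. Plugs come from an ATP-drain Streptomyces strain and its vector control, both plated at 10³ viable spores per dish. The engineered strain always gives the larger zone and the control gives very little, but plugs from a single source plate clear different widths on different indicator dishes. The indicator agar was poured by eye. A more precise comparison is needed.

The standard remedy is to pour measured volumes of indicator agar on a level surface and put both strains on every dish. Its blind spot is an overcrowded source plate: near 10⁵ spores, probable starvation can activate the control and equalise zones despite chemical differences. Your source plates received 10³ and the control is barely active, so apply the standard remedy, keep your inoculum, and average the within-dish differences. Because density effects differ among labs, confirm on the new dishes that control zones remain small.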